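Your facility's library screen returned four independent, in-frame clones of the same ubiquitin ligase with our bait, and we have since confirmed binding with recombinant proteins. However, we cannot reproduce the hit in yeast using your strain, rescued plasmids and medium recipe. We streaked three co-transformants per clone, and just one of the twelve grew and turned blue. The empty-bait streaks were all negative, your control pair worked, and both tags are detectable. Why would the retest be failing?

My best bet is colony-to-colony variation. A real interaction can activate the reporters in only a small minority of co-transformants, so one in twelve may be your pair's normal rate. The screen selected those cells, whereas at that rate three random colonies would all fail about 77% of the time. Your independent clones and binding data make the interaction convincing.

Retransform and plate equal amounts on -Leu/-Trp and directly on the screen's selective medium, alongside both empty-vector controls. Patch 100 separate -Leu/-Trp colonies per pair, controls included, lightly onto both media. After three to five days, count those that grow and turn blue. A positive fraction above the controls that recurs in a second transformation confirms the hit, even if most colonies fail.

If positives don't exceed background, the ligase may be degrading your bait or harming the cells, even with both tags detectable. Try a catalytically inactive version, or the region shared by the four clones if it excludes the catalytic domain.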